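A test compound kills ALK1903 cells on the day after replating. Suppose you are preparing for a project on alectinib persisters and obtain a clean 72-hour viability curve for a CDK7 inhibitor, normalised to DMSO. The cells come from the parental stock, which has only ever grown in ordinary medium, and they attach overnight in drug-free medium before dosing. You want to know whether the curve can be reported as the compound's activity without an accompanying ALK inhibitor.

**Interpretation.** It can, and the DMSO wells are the right reference.

Overnight replating causes trouble when the cells have just come off an inhibitor. ALK1903 cells that survive nine days of alectinib still have low ALK phosphorylation after a day in fresh medium, so a compound added then meets a suppressed target. With those cells, a claim of killing without concurrent ALK inhibition requires a blot of phosphorylated and total ALK that shows recovery.

Your stock has never met alectinib. It has no drug to retain and has not been driven into a tolerant state by treatment, so there is no recovery to confirm.

**Action.**

1. Subtract the signal of medium-only wells from every reading.
2. Divide each treated value by the mean of the DMSO wells on the same plate, with solvent concentration matched throughout.
3. Fit the dose-response curve and summarise potency and maximum effect across independent repeats.
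4. Report the result as single-agent activity of the CDK7 inhibitor in previously untreated ALK1903 cells.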